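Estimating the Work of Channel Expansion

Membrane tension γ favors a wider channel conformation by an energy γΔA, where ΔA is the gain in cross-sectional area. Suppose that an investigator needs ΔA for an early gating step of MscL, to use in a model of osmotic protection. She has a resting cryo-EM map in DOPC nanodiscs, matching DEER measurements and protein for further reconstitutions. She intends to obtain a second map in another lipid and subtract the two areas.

The estimate depends chiefly on whether the second lipid changes the conformation. Thin DMPC seems suited to a channel that flattens, but in nanodiscs it leaves MscL closed, giving a misleading ΔA near zero. The longer, saturated DSPC favors expansion, possibly because underfilled discs develop tension.

Prepare DSPC discs at room temperature and extract the detergent at 4 °C, although the lipid melts near 55 °C. Before imaging, confirm across preparations that their DEER distributions differ more from the simulated closed state than those of the DOPC discs do. This check matters because the effect is established for only one channel, and chilling a lipid below its transition does not guarantee it.

Classify the particles without symmetry at first, and refine the flattened classes. Filter both maps to the same resolution, outline the transmembrane helices consistently, and calculate ΔA = A(expanded) − A(closed). Report a range across classes, since the ensemble is heterogeneous. The value describes partial expansion and should not be entered in the model as the area change for full opening.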